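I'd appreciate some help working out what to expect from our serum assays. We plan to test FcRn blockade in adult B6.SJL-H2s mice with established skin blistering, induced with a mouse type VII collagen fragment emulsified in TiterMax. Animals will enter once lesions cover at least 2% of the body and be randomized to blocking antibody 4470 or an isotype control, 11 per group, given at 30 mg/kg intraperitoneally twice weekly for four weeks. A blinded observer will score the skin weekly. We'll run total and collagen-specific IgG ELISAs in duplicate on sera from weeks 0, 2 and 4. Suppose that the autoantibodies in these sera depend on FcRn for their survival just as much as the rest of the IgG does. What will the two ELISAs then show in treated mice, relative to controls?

An IgG molecule in these mice is repeatedly swallowed by endothelial and myeloid cells. Within minutes its endosome acidifies, FcRn binds it, and it is returned to the blood, giving it a half-life of roughly a week. With 4470 occupying FcRn, it goes to the lysosome instead, and its half-life falls to perhaps one or two days. Some rescue may return between injections, but repeated dosing should hold the pool down. By the stated assumption, a collagen-specific molecule meets the same fate as any other.

Could TiterMax drive enough production to hide this loss? The plasma cells keep secreting, but they do so in both randomized groups. Serum concentration reflects production divided by clearance, so extra production raises both groups' levels while leaving their ratio largely intact. To cancel a threefold rise in clearance, treated mice alone would have to triple their output, and IgG has no such compensating feedback. Very high IgG could already saturate FcRn and leave less rescue to block, but erasing the effect would require concentrations far beyond those expected after immunization. Nothing about this strain suggests otherwise.

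The injected antibodies could also register in the total IgG assay if its reagents recognize them. Each dose adds roughly 0.3 mg/mL, and the isotype control persists longer than 4470, which is cleared through its target. Against an endogenous pool of probably several mg/mL, this would modestly widen the difference in total IgG without affecting the collagen ELISA.

Both ELISAs should therefore show similar groups at week 0, followed by clearly lower values in treated mice at weeks 2 and 4. Total and collagen-specific IgG should fall by broadly similar proportions relative to controls, as a rough estimate by half to three quarters, with most of the gap established by week 2. Neither should reach zero, because synthesis continues.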